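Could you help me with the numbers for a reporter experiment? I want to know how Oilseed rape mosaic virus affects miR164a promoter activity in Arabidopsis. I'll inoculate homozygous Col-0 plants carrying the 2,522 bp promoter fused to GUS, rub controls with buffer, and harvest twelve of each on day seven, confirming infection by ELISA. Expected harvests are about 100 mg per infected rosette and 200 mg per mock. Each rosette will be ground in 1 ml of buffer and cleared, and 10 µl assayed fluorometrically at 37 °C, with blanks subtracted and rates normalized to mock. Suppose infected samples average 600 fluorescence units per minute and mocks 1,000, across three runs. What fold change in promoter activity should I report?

My first instinct is to divide 600 by 1,000 and get 0.6, but I need to check what those rates are measured per. Comparing equal volumes of extract works for samples of similar size, because each aliquot then represents a similar amount of tissue. These infected rosettes weigh half as much as the mocks, yet both go into 1 ml. Each 10 µl therefore holds roughly 1 mg of infected tissue or 2 mg of mock tissue, and neither blank subtraction nor dividing by mock corrects that.

Per milligram, I get about 600 units per minute for infected plants and 500 for mocks, a ratio of 1.2. Allowing for the water that the tissue adds to the extract brings it nearer 1.1. The difference in size is enough to account for the entire apparent repression.

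Would the usual normalization to soluble protein solve this? It assumes that protein tracks the amount of host material, but this is a tobamovirus, whose coat protein can become a substantial share of the extract while host proteins decline. I would check that on a gel before trusting total protein alone.

I also wonder whether infection changes GUS readings regardless of promoter, through general expression, enzyme turnover or quenching. That is unlikely to rival the twofold loading difference, but a shift of just 10–20% would explain what remains. An infected constitutive GUS line and a 4-MU spike into both extracts would help test it. GUS is also stable, so enzyme made before inoculation will blunt any real change.

I would report about 1.2-fold GUS activity per fresh weight, meaning little change and no evidence of repression. The 0.6 describes only activity per rosette. Weigh each rosette, add buffer in proportion, and calculate from the actual weights. Before calling the small rise promoter-specific induction, confirm it with the control line and GUS mRNA measurements.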